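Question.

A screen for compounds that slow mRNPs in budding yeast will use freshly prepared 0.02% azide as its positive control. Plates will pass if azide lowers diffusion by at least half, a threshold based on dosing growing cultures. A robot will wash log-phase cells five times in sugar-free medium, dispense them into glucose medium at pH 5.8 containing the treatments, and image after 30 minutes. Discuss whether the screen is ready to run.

Model answer. Deterioration of the control stock is not a concern, since it is freshly made.

The weakness is that the benchmark and the assay use cells with different immediate histories. Responsiveness depends partly on earlier conditions, even when the stimulus is constant. Purified adult rat insulin-producing cells, for example, can stop dividing in response to glucocorticoids after a week in serum-free culture while remaining alive, for unknown reasons.

Here the robot's washes are the intervening experience. They are known to reduce the response to azide, so sound plates will probably fail and their hits be discarded.

Direct addition lowers mRNP diffusion by around 60%, whereas the same dose after washing gives around 30%, well short of the threshold. Weaker cytosolic acidification is the likely explanation. Before screening, run both deliveries from one culture, with untreated and washed-then-refed controls at the same medium pH. Set the pass mark from the robot's own route, then hold the wash number and timing constant on every plate.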